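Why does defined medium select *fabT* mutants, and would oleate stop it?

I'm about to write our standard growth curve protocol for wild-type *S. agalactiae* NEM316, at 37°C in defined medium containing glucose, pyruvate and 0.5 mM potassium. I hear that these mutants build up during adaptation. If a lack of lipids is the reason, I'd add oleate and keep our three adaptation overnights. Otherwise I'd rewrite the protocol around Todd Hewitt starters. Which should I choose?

Best answer: Choose the Todd Hewitt starters. What is known is that the medium drives the enrichment. Under your conditions, mutants of this fatty acid synthesis repressor reach high frequency within three cultures, and equivalent passages in Todd Hewitt don't show it. Nutrient supply might be the explanation, but nobody has pinned down the component, so you can't count on oleate to help.

Begin by Sanger-sequencing *fabT* from the stock and from three whole cultures per medium after the first and third passages. Look for doubled peaks or reads that become superimposed. Mutants in the stock or broth call for a fresh, verified colony. Clean traces throughout would make your adaptation period a reasonable option again.

For mutants that arise only in defined medium, cutting generations there is the first thing to try. Draft the protocol accordingly: grow three colonies overnight in Todd Hewitt, regrow to an OD600 around 0.4, keep a pellet, wash twice in defined medium and start the curves around 0.05. Make the last step a comparison of each endpoint population's *fabT* trace with its starter's.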